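A bright albumin band appears on gels of serum-grown cells treated with certain fluorescent protease probes, even probes lacking their reactive group. Why it persists is unknown, but anyone totalling the lane against untreated cells overestimates protease activity.

I also read that a disabled ubiquitin carrier can apparently stimulate the shortened enzyme HUWE1. Compared with a tube containing no carrier, it seems functional. Both times, simply adding something is mistaken for that thing's specific action.

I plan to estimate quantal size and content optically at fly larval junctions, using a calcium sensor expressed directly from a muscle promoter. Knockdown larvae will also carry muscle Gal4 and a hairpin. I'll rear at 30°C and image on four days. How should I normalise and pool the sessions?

Dividing by sensor-only larvae would be my untreated lane, crediting the hairpin with whatever Gal4 does. With electrodes, the driver alone can give 35–40% smaller quanta and half again as many per impulse, mechanism unknown. I suspect imaging would register some of this, making a useless hairpin look effective.

Each session therefore needs co-reared larvae carrying sensor, driver and a neutral hairpin. They'll be my denominator, and comparing them with sensor-only larvae should reveal any optical offset. I won't insist that knockdowns differ from both, since failed compensation could land on the driverless value. I'll also book sessions for larvae reared at 25°C, checking knockdown, because heat with impaired receptors can abolish compensation.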